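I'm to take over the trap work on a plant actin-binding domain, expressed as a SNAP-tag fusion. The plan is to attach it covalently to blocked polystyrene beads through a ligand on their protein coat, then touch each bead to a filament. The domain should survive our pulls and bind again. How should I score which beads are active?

My instinct is to count anything that catches. But BSA-coated silica exposed to an ezrin fusion can catch actin once with no coupling ligand present. That is only a passing observation, so for my polystyrene it's a risk to check. I need a batch without ligand, otherwise treated identically, whole fusion included. SNAP-tag alone couldn't expose adsorbed active protein. I'll follow each first catch for roughly ten normal waiting times. If that batch gives lone catches and my coupled beads keep catching, I'll require two events, a workable though unproven cutoff, and show the counts both ways.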